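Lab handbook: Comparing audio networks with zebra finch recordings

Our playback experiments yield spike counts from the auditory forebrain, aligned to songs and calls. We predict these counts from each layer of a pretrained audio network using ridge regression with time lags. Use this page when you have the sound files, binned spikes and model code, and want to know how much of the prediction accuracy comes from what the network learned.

The choice of untrained control matters most. Shuffling the learned weights looks fair because it preserves their distribution, but it can discard song information that a new network would transmit, exaggerating the value of learning.

1. Create the control from the architecture's default initialization, using several seeds. Load neither trained weights nor normalization statistics, and leave fixed preprocessing unchanged. Default weight matrices are usually small and full rank, so most input information survives.

2. Regress the spikes directly on the network's input, with the same fitting procedure and lags. This shows what is predictable before any layer acts.

3. Fit a strong spectrogram baseline, selecting the representation on validation sounds. Include a cochleagram and a log-mel spectrogram, since uncompressed amplitudes are too easy to beat.

4. Confirm that early untrained layers score close to step 2. If they are far lower, inspect the control for saturated or silent units before continuing. Falling below step 3 alone can be legitimate when the network receives waveforms or a poorer spectrogram.

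5. Report trained minus re-initialized accuracy next to the spectrogram baseline. Expect a much smaller gain with spectrogram input, because waveform networks probably also gain by learning a spectrogram-like representation.

6. If a shuffled control already exists, write trained − shuffled = (trained − re-initialized) + (re-initialized − shuffled). Only the first term is improvement over an untrained network. The second reflects the choice of control, and if it is near zero, that choice leaves your conclusion unchanged.

Direct evidence on the shuffling penalty is limited, and saturation is only a proposed cause. The penalty depends on the stimuli and may vary with activation functions and normalization, so measure it on our own songs and calls. Keep shuffling for the separate question of whether the trained weight distribution alone is enough for prediction.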